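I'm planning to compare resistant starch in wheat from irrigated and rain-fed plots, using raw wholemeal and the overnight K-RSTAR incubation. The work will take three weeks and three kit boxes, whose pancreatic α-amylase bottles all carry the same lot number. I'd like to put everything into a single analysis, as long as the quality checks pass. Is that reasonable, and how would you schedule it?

Yes, that is reasonable. Moving between boxes causes trouble when it also means moving between α-amylase lots, which can double a raw wheat wholemeal result while the kit controls look normal. Your three bottles belong to one lot, so you have no change of lot to test or correct for.

Mill all the grain alike, mix it well and measure moisture so that you can report on a dry basis. Keep the irrigated and rain-fed samples from each field block in the same run, in random order. Store the bottles as directed, make up fresh enzyme solution for each run and keep the incubation at 16 hours.

Include the kit control and a portion of one reference wholemeal each time to follow ordinary variation between days, and repeat any run that fails. Copy the lot number into your methods.

Then average the technical replicates for each plot and test the irrigation effect with plots as your experimental units, allowing for block. Use the results from all three boxes in that one analysis.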